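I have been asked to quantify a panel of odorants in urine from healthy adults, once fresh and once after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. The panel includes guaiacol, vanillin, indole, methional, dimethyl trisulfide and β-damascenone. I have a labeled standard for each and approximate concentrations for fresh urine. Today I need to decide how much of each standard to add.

Methional, dimethyl trisulfide and damascenone have no obvious conjugation site, yet all three rise sharply with this treatment. If I judged by functional groups and kept their spikes unchanged, the treated samples would overshoot my calibration.

I therefore need two standard mixtures. For fresh urine, each spike is expected concentration × urine volume. For treated urine, I will multiply that by roughly 10 for methional and vanillin, 15 for dimethyl trisulfide, 30 for damascenone, and 600 for indole and guaiacol. If fresh urine holds 0.2 µg/L of trisulfide, a treated 10 mL aliquot needs 0.2 ng/mL × 10 mL × 15 = 30 ng.

I will add standards after incubation, since the factors assume that order, and calibrate analyte-to-standard ratios from 1:5 to 5:1. The factors rest on thin evidence, especially for damascenone, and people differ enormously. I will pilot several individual urines, move the spikes toward 1:1, and save urine for reruns.

Because the precursors of those three compounds are unknown, I will describe their increases as material released or formed by treatment.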